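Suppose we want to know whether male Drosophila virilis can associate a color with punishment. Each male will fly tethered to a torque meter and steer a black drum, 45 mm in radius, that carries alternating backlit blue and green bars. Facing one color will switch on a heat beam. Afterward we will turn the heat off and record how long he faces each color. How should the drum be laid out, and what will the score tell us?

Start from the score. If S is the time spent facing the safe color and H the time facing the punished one, preference is P = (S − H)/(S + H). During training, a fly can make P large simply by turning whenever he gets hot. Only P with the heat off measures memory.

That second value depends on the layout as well as the animal. In young females of one wild-type Drosophila strain viewing backlit prints on black, color memory peaks with bars about 20° above eye level and is near zero at eye level or 20° below. Some parts of the eye might command more attention during learning, or height might alter how readily a memory shows in behavior. Flies still escape the heat with low bars, and their untrained discrimination does not obviously vary with height. The natural design, with bars around the drum's middle, can therefore pass both checks and still give P near zero in capable animals.

Now derive the placement. A bar centered a height h above the eye, at horizontal distance r, has elevation θ = arctan(h/r). If the head is pitched up by p, a bar straight ahead lies about θ − p above the eye's equator. Position on the eye accounts for some or all of the effect, and tipping the head up 20° impairs memory for well-placed bars. We therefore want p = 0° and h = r tan 20°, about 16 mm here.

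Males of another species need not share that optimum, which gives the procedure:

1. Make bars 40° wide and 20° high, centered at 0° on one drum and +20° on another.
2. Level each head under a scaled eyepiece, holding the clamp as it will sit in the rig.
3. Train interleaved groups and compare P with the heat off.
4. If neither remembers, try −20° to +30° in 10° steps, with separate males at each height.
5. Repeat the best height with fresh males.

We will cut the 0° and +20° drums first, and judge the species' learning at the height that holds up on repetition.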